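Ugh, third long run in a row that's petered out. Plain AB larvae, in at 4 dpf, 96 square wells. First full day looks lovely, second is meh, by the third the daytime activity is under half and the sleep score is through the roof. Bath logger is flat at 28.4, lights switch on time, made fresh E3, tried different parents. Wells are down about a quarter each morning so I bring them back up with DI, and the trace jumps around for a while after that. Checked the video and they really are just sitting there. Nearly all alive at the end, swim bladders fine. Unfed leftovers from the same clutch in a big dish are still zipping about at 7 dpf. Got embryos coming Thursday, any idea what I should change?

My best bet is the daily evaporation and refilling, so I'd seal the plate. Losing a quarter of the water raises the salt concentration by a third, and the DI then drops it abruptly. Your dish fish are spared those swings, and their liveliness argues against age or starvation alone. Salinity isn't proven to be the cause, but sealing may keep them active longer.

Fill to the rim with E3 (about 650 µL), dry the rims and press optical qPCR film down around every well. Oxygen sounds like a worry, but larvae tolerate this from 4 to 7 dpf. Check thresholds with the film on, then leave it shut. Load spares and exclude wells with bubbles or leaks, since bubbles disrupt tracking.

There are four other things I'd consider:

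- The water may be going stale. If sealing fails, try open wells and replace half with prewarmed, aerated E3 each morning, after restoring the level with DI. Buffer with 5 to 10 mM HEPES at pH 7.2 and leave out methylene blue.
- Evaporation also cools open wells, so humidify the chamber and block drafts. Measure the temperature in an actual well, because the bath logger can miss this.
- Days in a small, unchanging well may simply make them quiet. If so, 24- or 48-well plates should help.
- Some decline by 7 dpf is normal in unfed larvae, and a dish you've just picked up will look livelier than it really is.

To separate these with Thursday's clutch, seal half the plate and give the other half your usual DI top-up. Keep siblings in a dish on the same light cycle, then swap a dozen into fresh open wells on the evening of 6 dpf and compare everyone the next day.

If the sealed fish hold up, seal from now on. If only the newcomers are active, it's time spent in the wells, so try the exchange or go bigger. If the newcomers are just as quiet, it's age or the box itself, so check well temperature and daytime brightness.

The jumpy trace after topping up is an ordinary disturbance response. For open wells, add liquid gently down the wall at the same time each day and exclude the next hour. If nothing rescues day three, end the run after two full days and compare only with siblings on the same plate.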